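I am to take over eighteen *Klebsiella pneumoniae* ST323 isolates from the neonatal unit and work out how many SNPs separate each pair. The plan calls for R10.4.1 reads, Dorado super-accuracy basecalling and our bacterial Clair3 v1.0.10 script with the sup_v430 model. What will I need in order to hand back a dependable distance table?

These tables come from merging variant files, with unlisted positions usually filled in as reference. But in such ST323 reads, Clair3 marks some real SNPs heterozygous, and `--haploid_precise` silently deletes them. I therefore need PACU on a few alignments, alongside Clair3 with and without that flag. Wherever PACU passes a site marked heterozygous, I'll examine depth, mapping quality and both strands. Mapping stays my default, validated against Illumina, with polished assemblies for borderline clusters because either approach can err. I won't fill in reference bases until a second caller agrees.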